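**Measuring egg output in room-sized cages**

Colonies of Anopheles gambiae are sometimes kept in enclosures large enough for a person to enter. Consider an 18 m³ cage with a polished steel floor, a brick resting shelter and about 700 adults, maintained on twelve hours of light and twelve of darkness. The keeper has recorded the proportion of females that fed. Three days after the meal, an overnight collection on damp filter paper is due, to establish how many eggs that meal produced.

Set the dish beside the shelter before dusk, and keep a dim lamp trained on it until morning. Use just enough light to pick out the dish, and make sure the lamp stays powered when the room lights switch off.

Complete darkness, although customary for bench cages, often leads to laying on the floor of such an enclosure. Females probably mistake the shiny metal for water, and the dish count then understates production. Support for the lamp comes from limited practical experience, so inspect the floor for eggs after each collection.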